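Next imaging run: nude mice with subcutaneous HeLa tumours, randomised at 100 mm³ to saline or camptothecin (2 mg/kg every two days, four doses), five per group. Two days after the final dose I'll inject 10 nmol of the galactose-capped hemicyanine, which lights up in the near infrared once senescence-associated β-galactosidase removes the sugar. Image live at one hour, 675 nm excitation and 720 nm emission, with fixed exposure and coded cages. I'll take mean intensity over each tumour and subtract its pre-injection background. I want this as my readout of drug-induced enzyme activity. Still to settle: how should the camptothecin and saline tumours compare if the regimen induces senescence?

I'll start with what camptothecin does besides inducing senescence. It fluoresces, but under ultraviolet excitation and in the blue, so any residue contributes essentially nothing at 675/720 nm. Skin and chow background should largely disappear with the pre-injection subtraction, provided I keep the positioning consistent.

The drug also slows growth and can alter vessels, which could change how much probe arrives or stays. Background subtraction won't correct that. How large would the effect have to be? The capped probe is only weakly fluorescent, so extra delivery mainly brightens a tumour by feeding its basal β-galactosidase. To mimic a severalfold enzyme increase, I'd need a comparable increase in exposure or retention, and to hide it I'd need a comparable loss. A small dye imaged at one hour, two days after the last dose, seems more likely to show a modest shift. Camptothecin's antiangiogenic tendency would, if anything, work against a brighter signal.

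Then there is the region I draw. Treated tumours will probably be smaller, but using the mean removes most of the area effect. Thinner tumours may give somewhat less signal, while necrosis in larger controls could dilute theirs. At these sizes I doubt either would outweigh a substantial enzyme induction. Anaesthesia and cooling affect perfusion too, but should act similarly in both groups with the same warming and timing.

If the regimen induces senescence, I expect the camptothecin tumours to be clearly brighter than the saline tumours, which should retain some signal from ordinary lysosomal β-galactosidase. I can use this as a relative readout of drug-induced activity, although the brightness ratio won't be an exact enzyme ratio. X-gal staining at pH 6 and p21 staining of the excised tumours would tie the increase to senescence.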